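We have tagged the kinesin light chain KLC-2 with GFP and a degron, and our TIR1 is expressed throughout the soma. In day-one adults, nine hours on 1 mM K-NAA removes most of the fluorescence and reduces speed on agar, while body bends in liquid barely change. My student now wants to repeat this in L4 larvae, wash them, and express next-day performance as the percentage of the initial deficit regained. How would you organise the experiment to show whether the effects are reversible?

That percentage assumes the deficit peaks at the wash. A behaviour can keep going for hours without the protein, however, and the protein may take days to return. Swimming could have almost no initial deficit and a large one the next day. I would proceed in this order.

1. Put most of your effort into an onset curve for each behaviour in L4s. Keep them on K-NAA for periods from about 1 to 24 hours, offsetting the starts so that testing ages agree, and note that long exposures span more than one stage. Your adult result cannot substitute, since larvae may lose the two behaviours in the opposite order. Physical effort does not predict the order either.

2. Mark nine hours on both curves. Anything that begins falling later should still look healthy at the wash.

3. Follow GFP recovery after each candidate pulse. Expect less to return after longer treatment, and pick the briefest one that gives the defect you care about.

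4. Add the hours of low KLC-2 after washing to those before it. Any behaviour whose delay fits within that sum could worsen off K-NAA.

5. Test both behaviours at the wash, at 24 hours and at 48 hours. Your larvae will become adults, so each test needs controls of matching age. Replace the percentage with a verdict for each behaviour: unaffected, recovering, persistently impaired or delayed in onset.

6. Include tagged worms with and without TIR1 that never receive K-NAA. A difference suggests background degradation and may identify a behaviour vulnerable to a long, partial shortage.

If swimming stays poor while GFP remains dim, it may just require more KLC-2, so you cannot conclude that the damage is permanent. Restricting TIR1 to neurons would test where the requirement lies. I cannot give you established timings for this strain, and your curves will need repeating if you change the dose or TIR1 variant.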